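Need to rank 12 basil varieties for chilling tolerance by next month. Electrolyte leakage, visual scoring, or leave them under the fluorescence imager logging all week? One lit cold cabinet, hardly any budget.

I would use visual scoring, backed by a few Fv/Fm snapshots from the imager. Basil shows chilling injury clearly, and both methods are essentially free. I wouldn't log all week, because frequent saturating flashes can add damage to chilled leaves, and a ranking doesn't need that detail.

Sow now, and aim for six to eight plants per variety with two or three pairs of true leaves. Split them between two runs, with every variety in each and positions randomized. Keep another two or three of each warm as controls. Start with 5 to 6 °C for three or four days, on a 12-hour day at about 100 to 150 µmol, and water well beforehand. Try a few spare or supermarket plants first and adjust the duration until about half the leaf area is injured, since you can't rank plants that are all fine or all dead.

Measure Fv/Fm after 30 minutes of darkness before chilling, at the end, and after two or three days back in the warm, always at the same time of day. On those occasions, also score browning, wilting and leaf drop from 0 to 5, with variety names hidden, and take photographs. Rank mainly on the recovery score, because much of the injury only appears after rewarming, and use Fv/Fm to check it and split ties. Give fluorescence more weight for purple varieties, whose pigment hides browning.

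Electrolyte leakage is the better choice if the imager is unavailable or the two measures disagree, provided you can borrow a conductivity meter. Shake rinsed leaf discs in deionized water for a fixed time of about three hours, read conductivity, then boil for 20 minutes, cool and read again. Compare the ratio of the two readings with that of the warm controls.

Expect to end up with dependable tolerant, intermediate and sensitive groups, with near neighbors too close to call.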